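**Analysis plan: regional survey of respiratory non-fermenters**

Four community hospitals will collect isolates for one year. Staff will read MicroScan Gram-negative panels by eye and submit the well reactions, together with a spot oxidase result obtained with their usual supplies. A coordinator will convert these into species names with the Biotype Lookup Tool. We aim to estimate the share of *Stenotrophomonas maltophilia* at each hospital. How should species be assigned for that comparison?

**Rationale.** Submitted codes will be reviewed before names are counted. Oxidase forms part of the biotype however the wells are read, and a positive entry alone can move *S. maltophilia* under another non-fermenter's name. Some isolates are positive with OxiSticks but negative on retesting with Bactident, probably owing to a product difference. Misnamed isolates would lower a hospital's apparent share, and a probability cutoff would not reliably catch them because wrong names can score highly.

**Screening.** Sites will retain isolates and record medium, oxidase brand and lot. For every oxidase-positive isolate that could be *S. maltophilia*, the coordinator will look up the same wells with oxidase positive and negative. A switch to *S. maltophilia* will trigger retesting, but will not itself change the assignment.

**Retesting.** One fresh sheep blood agar culture will be tested with the site's product and a second product side by side. Readers will be blind to the candidate names and other readings, observe each product's specified time, and include positive and negative controls. Both results will be recorded.

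**Assignment.**

1. Two negatives will be taken to point to the initial test conditions. The oxidase-negative biotype will be used, with high probability defined as at least 85%.
2. A split pair will make the oxidase-negative name provisional until MALDI-TOF confirmation. A split that recurs will be taken to point to the product or lot.
3. Two positives, suggesting a true reaction or a shared culture effect, will also require MALDI-TOF.

**Local verification.** The effect is known for sheep blood agar cultures and LabPro 4.43. Where media, brands or databases differ, we will first check known *S. maltophilia* isolates under those conditions.

**Reporting.** No entry will be altered to suit an expected species. Each hospital's share will be calculated from the final assignments and presented with the number of isolates renamed.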